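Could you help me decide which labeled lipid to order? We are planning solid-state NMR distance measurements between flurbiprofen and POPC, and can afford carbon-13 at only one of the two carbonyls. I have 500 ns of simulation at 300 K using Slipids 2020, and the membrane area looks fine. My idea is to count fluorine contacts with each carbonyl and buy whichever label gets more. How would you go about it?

Hold the order until you know whether the ranking survives a change of lipid parameters. Your release improves glycerol and headgroup order, but puts the carbonyls at about equal depth, whereas structural reasoning places sn-1 deeper. That could change which one the fluorine meets, even with a perfect area.

1. Run drug-free POPC with the original and 2020 releases, keeping everything else the same.

2. Subtract the sn-1 ester's mean distance from the bilayer center from that of sn-2. Look for a positive value larger than its block-averaged error.

3. Compare S = ⟨3cos²θ − 1⟩/2 with NMR for individual chain hydrogens, taking θ between each C–H bond and the normal. Expect the update to show about fourfold greater sn-1 error, with false splitting above 0.02 at C2 and C3.

4. Rerun flurbiprofen with the original, which these checks should favor, and count contacts identically in both trajectories.

If the rankings agree, buy that label. Otherwise, follow the release that passes the checks, but treat the purchase as a gamble, because better pure-lipid structure has not been shown to guarantee better drug contacts.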